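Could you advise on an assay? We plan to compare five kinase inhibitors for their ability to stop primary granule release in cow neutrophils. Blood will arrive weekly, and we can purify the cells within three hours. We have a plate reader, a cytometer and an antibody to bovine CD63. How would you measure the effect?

Using that antibody would mean trusting a marker's identity in a new setting, where other things may carry it. Smooth muscle actin, for instance, marks activated fibroblasts in injured mammalian hearts, but can mark different cells in zebrafish hearts.

Your risk is underrating a good inhibitor. In mouse neutrophils, some signalling defects, but not all, can abolish myeloperoxidase release while leaving half the surface CD63, probably delivered by other vesicles. Kinase disruption can also lower resting CD63.

For cattle these are only suspicions, so measure released cargo alongside CD63 and see whether they agree. Give each drug its own unstimulated wells, check viability, and assay supernatants with a bovine myeloperoxidase ELISA. Rank on baseline-subtracted release from at least three independent preparations.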